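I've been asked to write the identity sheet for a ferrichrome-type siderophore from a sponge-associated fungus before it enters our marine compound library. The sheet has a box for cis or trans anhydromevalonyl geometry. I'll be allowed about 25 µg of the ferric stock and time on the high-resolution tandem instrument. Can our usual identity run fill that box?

Our usual run fragments the complex, which apparently hides the difference. I'll strip iron from a portion and fragment [M+H]⁺ beside desferrirubin (trans) and desferrirhodin (cis), keeping conditions fixed. Pronounced hydroxyornithine loss (130.074 Da, as distinct from acyl plus water at 130.063) argues for trans. Mostly 112.052 Da acyl losses, with scant hydroxyornithine loss, suggest cis. Beyond those standards and epichloënin A, I'm extrapolating. If the standards contrast sharply and mine resembles one, I'll enter that geometry as provisional. If not, I'll leave the box empty and request material for NMR.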